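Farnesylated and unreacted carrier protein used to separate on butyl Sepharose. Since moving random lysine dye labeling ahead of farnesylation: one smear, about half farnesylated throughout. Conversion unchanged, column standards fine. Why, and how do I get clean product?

The dye is almost certainly masking the farnesyl group. Random lysine labeling produces molecules with different numbers and positions of dyes, each changing hydrophobicity and charge. That spread now exceeds the shift from one farnesyl, so heavily labeled unreacted protein coelutes with lightly labeled product.

Go back to farnesylating first, separate on butyl as before, and label the purified product. Exchange into amine-free buffer at about pH 8.3, since Tris and leftover ammonium sulfate compete for NHS esters. Start with 1.5 to 3 equivalents of dye, aim for one dye per protein or fewer, and desalt. Use low-binding tubes and check for free dye on a fluorescence scan of a gel, as it can cling to lipidated protein.

If labeling must come first, use a single defined site and a hydrophilic, sulfonated dye, which should restore two peaks. N-terminal sortase labeling would suit, whereas a maleimide would attack the CaaX cysteine. Run labeled, unfarnesylated protein alone on butyl first. A smear from your current material confirms the diagnosis, and a sharp peak from the new version means it is worth proceeding.

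A shallower gradient is unlikely to rescue the existing batch. You could pool it, exchange the buffer and retreat with fresh farnesyltransferase and farnesyl diphosphate, then use it if intact mass shows nearly complete conversion.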